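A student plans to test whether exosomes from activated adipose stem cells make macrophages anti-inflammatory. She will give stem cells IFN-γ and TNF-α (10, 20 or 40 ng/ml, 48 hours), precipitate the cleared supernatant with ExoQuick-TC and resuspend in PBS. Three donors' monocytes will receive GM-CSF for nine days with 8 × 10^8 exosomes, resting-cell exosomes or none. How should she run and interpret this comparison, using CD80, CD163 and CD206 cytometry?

ExoQuick brings down some soluble protein, so a little IFN-γ and TNF-α could reach the monocytes. Could that imitate the effect she is seeking? These cytokines favour inflammatory macrophages, with IFN-γ in particular tending to raise CD80 and lower CD163 and CD206. Most will leave with the supernatant, and any remainder would tend to weaken an anti-inflammatory shift, so carryover is an implausible explanation for a positive result.

She should use exosome-depleted medium, drain the pellets thoroughly and split each donor's monocytes across all five conditions, matching particle dose, PBS volume and feeding schedule. On day nine, she should measure median fluorescence on live single cells, setting gates with fluorescence-minus-one controls. Comparisons should be paired within donor, with all three donors shown individually.

Untreated cells give the GM-CSF baseline, where CD206 is often already substantial, and resting-cell exosomes show what activation adds. Higher CD163 and CD206 with unchanged or lower CD80 relative to both controls, consistent across donors, would indicate that exosome preparations from activated cells promote an anti-inflammatory surface phenotype.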